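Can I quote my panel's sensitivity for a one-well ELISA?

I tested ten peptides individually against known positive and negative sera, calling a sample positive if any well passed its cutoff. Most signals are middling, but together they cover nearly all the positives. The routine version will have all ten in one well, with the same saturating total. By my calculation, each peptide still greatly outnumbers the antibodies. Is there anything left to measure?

Yes, you need to measure sensitivity again. Despite surplus antigen, a pooled well usually reads below the serum's best individual well, likely because identical peptides sit too far apart for two-armed binding. Strong peptides lose little sensitivity, but a large pool of middling ones might lose twenty points or more.

Pool only your strongest, in equal shares. Derive a fresh cutoff from negatives, then run the same sera in both formats, including weak reactors. Do this even for pairs, where labs disagree. If too many positives disappear, keep separate wells.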